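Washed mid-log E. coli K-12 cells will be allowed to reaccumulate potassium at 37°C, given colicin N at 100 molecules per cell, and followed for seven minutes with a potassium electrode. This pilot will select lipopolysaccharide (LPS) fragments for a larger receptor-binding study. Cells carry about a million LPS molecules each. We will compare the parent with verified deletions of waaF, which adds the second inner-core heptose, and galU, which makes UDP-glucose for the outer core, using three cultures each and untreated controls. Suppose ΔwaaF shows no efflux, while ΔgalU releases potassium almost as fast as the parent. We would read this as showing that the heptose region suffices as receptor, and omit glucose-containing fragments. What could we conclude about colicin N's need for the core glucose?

Let's see what would have to hold for that reading. Efflux has to report colicin action, the waaF result has to reflect loss of the receptor, and the galU cells have to lack core glucose. The parent and untreated controls largely cover the first, provided each strain has taken up potassium to lose.

The waaF result is less specific than it looks. Removing the second heptose also removes everything built on it, including the glucose, so silence fits a need for either sugar. A deep-rough membrane may also carry less OmpF, which colicin N needs for entry. So the case against glucose rests entirely on galU.

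What do we actually know there? The gene is verified as deleted, but nobody has looked at the LPS. GalU supplies the sugar donor, while the enzyme that attaches the first glucose, WaaG, is still present. Any other trickle of UDP-glucose could therefore reach the core, and K-12 has a GalU relative, GalF, that might provide one. I don't know how much would get through, so let's ask how much would matter.

You're adding 100 colicins to a cell with a million LPS molecules. If just 1% carried glucose, that would be 10,000 potential receptors, or a hundred per colicin. Even 0.1% leaves a tenfold excess, and such a population could easily be missed on a gel.

Wouldn't fewer receptors at least slow the efflux? They might, but capture need not be the slowest step, and a single open channel can drain much of a cell's potassium within minutes. Nearly parental kinetics could thus come from a mutant that had lost most of its receptors. Three cultures would make that result reproducible without telling us whether the colicin had used the truncated majority or a glucose-bearing minority.

So we could conclude that colicin N doesn't need GalU under these conditions, but its need for core glucose would remain open. Dropping those fragments could remove the very ligand you're looking for. I'd keep the glucose-containing fragments in the binding study and add ΔwaaG to the pilot, since that blocks attachment whatever the donor supply. Rapid efflux there would be good evidence that glucose is dispensable, whereas silence would leave the fragment comparison to settle it.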